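A cultured cell can hold thousands of plasmid copies without detectably expressing them. When three or more plasmids are delivered together, many cells express only some, for reasons still unknown. Sorting on a single marker therefore collects a mixture and understates the output of fully expressing cells.

Sorting also misleads in mouse hearts shortly after infarction. A reporter for the activation protein αSMA leaves most activated fibroblasts dark, probably because it appears later than the protein, and so the positive and negative fractions look too alike. Both sorts trust a tool to cover cells that it doesn't.

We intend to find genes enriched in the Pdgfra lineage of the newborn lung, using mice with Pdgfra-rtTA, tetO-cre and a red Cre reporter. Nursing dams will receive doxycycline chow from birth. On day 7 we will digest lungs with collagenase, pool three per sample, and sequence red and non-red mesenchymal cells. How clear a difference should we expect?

This design needs the unmarked tube to be free of the target, because missed cells carry their properties into the comparison group. Our non-red fraction is the counterpart of the dark heart cells, and offering chow no more proves labelling than adding DNA proves expression.

Expect a blurred difference, with real lineage genes overlooked. Chow alone reportedly labels newborns inefficiently, probably because milk brings them too little drug, though no figures are available. Waiting can help with the heart reporter, but later labelling would change our window, so improve delivery at the start.

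1. Keep dams on ordinary food until delivery.
2. That day, weigh the pups and inject each intraperitoneally with 100 mg/kg doxycycline (10 µL per gram of 10 mg/mL in sterile saline).
3. Give dams 625 mg/kg chow from then until day 7.
4. Before sequencing, stain the first litter for PDGFRα. Few positive cells should fall in the non-red gate.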